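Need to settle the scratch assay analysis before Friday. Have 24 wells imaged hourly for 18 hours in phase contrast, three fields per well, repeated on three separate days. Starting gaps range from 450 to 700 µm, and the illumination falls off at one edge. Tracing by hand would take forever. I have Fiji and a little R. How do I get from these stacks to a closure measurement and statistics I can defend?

Segment the gap by texture in Fiji, report edge speed in µm/h, and treat the three days as your replicates. Percent closure would make your narrower scratches look faster.

1. Set the pixel scale and crop each stack to a fixed rectangle containing both wound edges. Correct the shading by dividing each frame by a heavily blurred copy, using 32-bit output and a sigma of around 100 pixels.
2. Install the Wound Healing Size Tool, which finds the smooth gap by local variance. Tune it on about six stacks, including dim and nearly closed examples, then fix the settings. For a batch macro, use a Variance filter of radius 5 to 15 pixels, threshold the low values, fill holes and run Analyze Particles with a minimum size, summing the gap fragments.
3. Save outline overlays and skim them all. Compare about 20 frames with blinded hand tracings. If segmentation is poor, train a classifier in Labkit or ilastik.
4. Export day, condition, well, field, time and area. Divide area by the imaged scratch length to get mean width.
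5. In R, fit width against time for each field over a common, roughly linear window before any edges touch, perhaps 2 to 12 hours. Edge speed is minus half the slope. Average the fields within each well, then the wells for each condition and day.
6. Fit lm(speed ~ condition + factor(day)) to those daily means, with Dunnett comparisons against control in emmeans. For two conditions, this is equivalent to a paired t-test. Report differences with 95% confidence intervals, since three days gives limited power.
7. Show the closure curves, plus well speeds colored by day with daily means on top.

Set exclusions for bubbles, lost focus and peeling before comparing groups, and plot speed against starting width to check for remaining bias. Unless you blocked proliferation, call the result gap closure, since division can contribute over 18 hours.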